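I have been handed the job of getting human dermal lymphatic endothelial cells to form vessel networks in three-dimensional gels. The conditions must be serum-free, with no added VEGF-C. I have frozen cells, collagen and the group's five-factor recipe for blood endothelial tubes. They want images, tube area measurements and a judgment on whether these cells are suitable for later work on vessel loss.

A quick run with the existing recipe could make me reject perfectly good cells. On those factors alone, lymphatic cells yield mostly cords, with few lumens, and seem to dismantle them. Too much contractility and active regression signaling are possible reasons, neither proven. What matters most is that I oppose regression from the first feed.

I will make the medium first. The base is Medium 199 with Reduced Serum Supplement II, which supplies insulin, plus 40 ng/mL each of SCF, IL-3 and SDF-1α and 50 ng/mL FGF-2. Then come the crucial additions: 10 µM forskolin with 100 µM IBMX to elevate cyclic AMP, 10 µM SB239063 against p38, and 10 µM tubacin against HDAC6.

Using passages 3–9, I will mix 2 million cells/mL into 2.5 mg/mL collagen I, polymerize for 30 minutes, and feed immediately. Some gels will get factors only. Time-lapse imaging starts at seeding, so I can tell structures that never formed from ones that collapsed.

At 48 hours I will change the medium, retaining every factor and drug, and at 72 hours I will fix. I expect vacuoles, then lumens and branching networks. I will confirm hollow profiles in CD31-stained confocal cross-sections and quantify tube area at preselected positions.

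For the vessel loss work, stimuli go in at the medium change. My positive control will be 24 hours of TNFα and IFNγ, each at 10 ng/mL, with 1 µg/mL thrombin, which overrides the four drugs. To protect against that challenge, I would swap tubacin for 10 µM TCS HDAC6 20b and add 25 µM SB415286. If a stimulus does nothing, I will check for masking by removing the drugs at 48 hours and comparing gels with and without it.

I should remember that this comes from one laboratory, without a numerical effect size. Longer cultures and other cell sources need testing, and I will omit drugs singly before dropping any.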